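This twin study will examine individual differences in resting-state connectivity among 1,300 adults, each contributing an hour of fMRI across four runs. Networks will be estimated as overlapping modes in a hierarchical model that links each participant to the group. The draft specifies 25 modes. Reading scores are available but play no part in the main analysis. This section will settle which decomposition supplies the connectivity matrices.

A lone 25-mode fit could present between-person variation as fixed biology, when 100–150 modes can make temporal connectivity far more alike. That gain may reflect fewer spurious edges or stronger shrinkage toward the group prior, so it cannot establish accuracy. We will fit 25 and 150 modes with stochastic PROFUMO, since classic PROFUMO can eliminate all but about 40. We will still count survivors, as the version alone may not preserve them. As a working rule, we will adopt whichever fit better predicts reading scores in held-out families.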